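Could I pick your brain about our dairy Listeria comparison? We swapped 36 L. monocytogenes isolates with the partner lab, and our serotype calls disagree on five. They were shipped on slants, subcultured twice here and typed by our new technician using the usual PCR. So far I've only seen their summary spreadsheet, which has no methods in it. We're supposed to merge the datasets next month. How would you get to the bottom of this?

Ask the partner lab for their method and raw results before repeating anything, because my first suspicion is that you're reporting different things. Antisera give serotypes, whereas the usual PCR gives groups: IIa covers 1/2a and 3a, IIb covers 1/2b, 3b and 7, IIc covers 1/2c and 3c, and IVb covers 4b, 4d and 4e. Convert both lists to serogroups and see how many disagreements survive.

For those that do, have someone read your gels blind and check the IDs against the shipping list. Differences of a single band, such as IIa versus IIc or IIb versus IVb, suggest dropout or misreading. Reciprocal mismatches or neighbouring tubes suggest a swap. Mixed cultures come next, while two subcultures are very unlikely to change a serotype.

Then restreak the disputed isolates from the original slants and test three colonies each, coded, using clean DNA, serogroup controls and a few isolates you agreed on. Ask the partner to do likewise from their freezer stocks. Having both your technician and an experienced colleague run them will reveal any handling problem.

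If disagreements persist, sequence both labs' copies, which separates different strains from one atypical strain. Some 4b and 1/2a strains reproducibly give IIb because they have lost or gained marker genes, so for that mismatch trust full O and H serology or core-genome relatedness over the PCR, including its in silico version. Start now to allow for turnaround. Merge at serogroup level, keeping the original calls and methods, and flag anything unresolved.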